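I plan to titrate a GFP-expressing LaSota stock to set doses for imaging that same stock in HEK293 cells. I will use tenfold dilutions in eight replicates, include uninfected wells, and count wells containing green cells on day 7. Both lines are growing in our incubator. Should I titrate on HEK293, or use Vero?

This resembles a setup in which a test demands more than the thing being measured, and so misses real positives. An injured rat, for example, scores zero on a rotating rod if it declines to hold on, however able it is. With LaSota, the usual extra demand is visible damage. A vaccine construct can infect HEK293 while only rounding a few cells, giving a falsely low titre, which is why damage is better scored on Vero in VP-SFM.

That error needs someone to be judging wells by damage. You are judging them by fluorescence, and a green cell counts whether its neighbours collapse or look perfect. Nor are you using the reporter to vouch for another construct.

Stay with HEK293, since those are the cells you want to dose. Score green wells against the uninfected ones on day 7 and calculate the endpoint as usual.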